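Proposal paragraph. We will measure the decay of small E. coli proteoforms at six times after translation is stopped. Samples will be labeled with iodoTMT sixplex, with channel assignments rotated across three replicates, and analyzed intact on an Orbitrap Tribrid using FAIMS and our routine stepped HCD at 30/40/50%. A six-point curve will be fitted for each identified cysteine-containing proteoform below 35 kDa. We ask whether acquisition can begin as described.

Review. A reader's first concern will be channel bias masquerading as decay, which the rotation deals with.

My concern is the assumption that whatever can be recognized can also be measured in the same operation. Recognition and measurement may depend on different reactions, and driving one adequately can leave the other barely started. Here the backbone must break to identify a proteoform, and the tag must break to supply each time point. Many identified proteoforms will therefore lack curves. Worse, if faint late channels drop out and are entered as zeros, decay will appear too fast.

Reporter release from intact iodoTMT proteoforms takes considerably more energy than sequencing does. The routine method may provide six points for only about 25% of the promised proteoforms, even though the curves it does provide look convincing.

I would approve after revision. Specify an 80% HCD scan for quantification alongside a 25% CID scan for identification of each precursor, which should about double the number of complete curves at the price of some 30% of identifications. Replace "each" with an estimate of about 60%, to be confirmed in a pilot, since steep decays may do worse. Fit only proteoforms for which all six reporters are present.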